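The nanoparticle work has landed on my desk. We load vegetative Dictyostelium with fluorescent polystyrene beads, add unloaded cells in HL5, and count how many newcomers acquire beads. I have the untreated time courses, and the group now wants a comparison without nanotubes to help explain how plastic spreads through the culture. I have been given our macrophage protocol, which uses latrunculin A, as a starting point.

I need to change the drug to 50 µM cytochalasin D. Dictyostelium still makes tubes in 5 µM latrunculin A, and 10 µM latrunculin B boosts them around 25-fold, so actin disruption alone guarantees nothing. Since the evidence is sparse, I will inspect live cells in vehicle, latrunculin B, cytochalasin D, and both, keeping DMSO equal. If cytochalasin clears the tubes even alongside latrunculin B, I will subtract the cytochalasin-only bead transfer from the vehicle value. I can only call that difference cytochalasin-sensitive, because bead engulfment may drop too.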